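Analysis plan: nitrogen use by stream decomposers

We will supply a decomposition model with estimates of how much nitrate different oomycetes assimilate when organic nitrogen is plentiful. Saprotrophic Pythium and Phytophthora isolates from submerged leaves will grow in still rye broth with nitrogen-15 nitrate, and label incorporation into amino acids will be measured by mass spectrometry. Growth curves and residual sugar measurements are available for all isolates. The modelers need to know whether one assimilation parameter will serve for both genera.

The conventional design harvests large mats that are still gaining weight, but weight gain can continue after free amino acids are exhausted. Leftover sugar offers no assurance about nitrogen either. Depletion can raise nitrate incorporation many times over in Phytophthora while changing little in Pythium, so even equally depleted cultures could give the wrong answer about a shared parameter. Eligibility will therefore depend on the amino acids measured in each dish.

1. All cultures will share one broth batch, poured 3 mm deep. Uninoculated broth will be retained as the reference.
2. A pilot for each isolate will sample broth between about 10% and 80% coverage, calculated as (colony diameter / dish diameter)².
3. Samples will be filtered, cleared of protein by precipitation, and run on an amino acid analyzer for free amino acids and ammonium. The fraction remaining will be the spent concentration divided by the reference concentration.
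4. Harvest will be scheduled at a coverage that leaves about half or more of the amino acids. Our starting guess is 20%, since half may already be consumed by then. Extra tissue will come from pooling small mats.
5. Broth from every experimental dish will be frozen at harvest and assayed, because a vigorous inoculum can run ahead of schedule.
6. Only dishes with 40–70% remaining will proceed to isotope analysis. This window is an untested judgment, fixed in advance.
7. We will verify and report that residual concentrations are similar between isolates before comparing models with shared and separate parameters.

The point at which starvation responses begin is unknown. We will therefore plot incorporation against the fraction remaining and, if a trend appears, add earlier harvests before releasing estimates. Any change of medium or depth will require a new pilot that tracks the first nutrient to run out.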